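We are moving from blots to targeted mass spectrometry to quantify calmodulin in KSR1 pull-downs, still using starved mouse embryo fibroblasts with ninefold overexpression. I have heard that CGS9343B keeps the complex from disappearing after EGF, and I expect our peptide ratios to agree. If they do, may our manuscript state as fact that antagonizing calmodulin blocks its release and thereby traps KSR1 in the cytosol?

No, that would overstate it. Blocked release through calmodulin antagonism is the likely explanation, and cytosolic trapping by retained calmodulin is a possibility. A partial upstream block or an off-target action could give the same ratios on any instrument.

You can firmly claim prevention of loss, provided you have resting baselines. Without them, the result would resemble increased binding. Starve for 16 hours in vehicle or 40 μM drug, and collect each with and without EGF at 100 ng/ml for 10 minutes, in three or more independent experiments. Maintain 1 mM calcium through lysis and washing. Normalize calmodulin peptide signal to KSR1 peptide signal, set resting vehicle to 1, and subtract each resting value from its stimulated counterpart. Complete loss gives about −1, and full prevention about 0.

To support the mechanism, first blot your inputs for phosphorylated receptor, where a drop points upstream. If activation holds, try a structurally unrelated antagonist next.

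With the ratios you expect, write: "CGS9343B prevented the EGF-induced loss of calmodulin from KSR1, probably because antagonizing calmodulin blocks its release."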